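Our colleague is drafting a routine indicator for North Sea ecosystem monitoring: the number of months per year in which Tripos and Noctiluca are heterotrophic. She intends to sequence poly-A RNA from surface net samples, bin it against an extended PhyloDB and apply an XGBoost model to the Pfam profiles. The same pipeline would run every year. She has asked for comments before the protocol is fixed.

A fixed pipeline would be repeatable, but the count could still depend on the reference. Changing the binning database alters North Sea calls for Noctiluca over a whole season, and for Tripos more briefly. She should add a parallel EukProt binning with identical settings and compare samples classifiable in both. Each call also needs checking against transcript totals for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. We approve the protocol provided that a switch enters the indicator, as a prediction, only when both runs and those totals support it, with disputed months listed as unresolved.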